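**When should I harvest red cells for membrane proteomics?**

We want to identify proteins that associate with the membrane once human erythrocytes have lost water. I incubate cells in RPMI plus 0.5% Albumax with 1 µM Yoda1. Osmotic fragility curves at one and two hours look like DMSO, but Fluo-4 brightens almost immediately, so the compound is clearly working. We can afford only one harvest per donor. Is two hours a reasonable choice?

**Accepted answer**

A two-hour harvest would give you calcium-stimulated cells with roughly normal water content. Believe your curves. Although this dose dehydrates cells within 30 minutes in saline containing 2 mM calcium, it takes about 6 hours to do so detectably in your medium, probably because RPMI is low in calcium. Overlap through about 3 hours is expected, however bright the Fluo-4.

Before paying for proteomics, repeat the fragility assay at 0.5, 3, 6 and 24 hours at 37 °C, using about four donors with matched DMSO tubes. Include a 30-minute positive control in 149 mM NaCl, 4 mM KCl, 2 mM CaCl₂ and 2 mM HEPES, pH 7.4.

Fit sigmoids and subtract the vehicle's half-lysis tonicity from the treated value. Harvest when that difference is clearly negative and pellet drying confirms water loss. That may mean 24 hours, since six marks only first detection. The timing has little independent confirmation, so let your pilot decide, and check hydration on the batch you submit.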